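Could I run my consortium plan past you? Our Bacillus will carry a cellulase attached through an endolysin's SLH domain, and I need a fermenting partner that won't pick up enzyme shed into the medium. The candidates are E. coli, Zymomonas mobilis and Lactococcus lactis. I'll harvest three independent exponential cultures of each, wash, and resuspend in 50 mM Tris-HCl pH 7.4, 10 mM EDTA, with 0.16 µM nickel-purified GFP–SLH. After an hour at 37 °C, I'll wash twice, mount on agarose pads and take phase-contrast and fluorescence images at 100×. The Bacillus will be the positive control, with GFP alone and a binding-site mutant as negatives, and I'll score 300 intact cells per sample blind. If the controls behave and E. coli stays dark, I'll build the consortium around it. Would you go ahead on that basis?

A dark cell is useful evidence only if its surface resembles the one that shed enzyme will meet in the consortium. Several ordinary causes of error are already covered. The Bacillus control shows that the fusion is folded, fluorescent and able to survive the washes, while GFP alone and the mutant expose nonspecific sticking. SLH domains typically recognize pyruvylated wall polymers, so a negative result for E. coli is plausible, although binding to its own surface sugars cannot be assumed absent.

The difficulty is the buffer. Tris with 10 mM EDTA removes the magnesium and calcium that hold lipopolysaccharide together, and an hour at 37 °C will release a substantial share of it, along with associated surface material. Both E. coli and Zymomonas would therefore be tested with damaged outer membranes, while still looking intact under phase contrast. The Gram-positive Bacillus has no outer membrane to lose, so its bright signal would not reveal the problem.

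It could be argued that this makes the test stricter, since permeabilization exposes extra sites and some lipopolysaccharide remains. However, access to the underlying wall says little about binding to an undisturbed exterior. Released material could also soak up a probe present at only 0.16 µM and carry it away in the washes, and any adsorption requiring divalent cations would be suppressed. E. coli could thus stay dark with every control behaving, yet collect enzyme in growth medium. Conversely, a suitable partner could be rejected because probe entered its damaged envelope.

The consortium should not yet be built on that result. One change is needed, which is to carry out the binding and washes in the intended co-culture medium, with its normal magnesium and calcium and no EDTA, keeping the same controls. Envelope damage in the present buffer is highly likely, although whether it would conceal real binding is uncertain. If E. coli stays dark in medium while the Bacillus is bright, choosing it would be reasonable.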